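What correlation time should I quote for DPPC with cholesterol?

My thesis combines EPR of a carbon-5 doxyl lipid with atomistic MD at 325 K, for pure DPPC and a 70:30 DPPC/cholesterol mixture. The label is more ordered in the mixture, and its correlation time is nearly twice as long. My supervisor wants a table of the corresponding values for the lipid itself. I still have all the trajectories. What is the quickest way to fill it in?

Go back to those trajectories and fit order and time as separate quantities. The label's order is a fair guide to the lipid's, but its time is several times longer, and cholesterol widens that gap. You will probably find a clearly more ordered lipid with an almost unchanged time.

At sn-2 carbon 5, cross the two C–H bond vectors and normalise to get u. Do likewise with the doxyl's two N–C bonds. Using just one C–H bond tracks a different motion and can suggest a speed-up.

Average P2(u(0)·u(t)) over molecules and starting frames, where P2(x) = (3x² − 1)/2. Provided the curve reaches a plateau, fit

C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S².

Your table needs S and wτ1 + (1 − w)τ2 for both species in both bilayers.

Avoid converting S into a time with a fixed-diffusion cone model. It predicts quicker relaxation in the narrower cone, whereas slower diffusion can cancel that gain.

Not every lab sees this pattern, so verify the label against your spectra and the lipid against NMR relaxation.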